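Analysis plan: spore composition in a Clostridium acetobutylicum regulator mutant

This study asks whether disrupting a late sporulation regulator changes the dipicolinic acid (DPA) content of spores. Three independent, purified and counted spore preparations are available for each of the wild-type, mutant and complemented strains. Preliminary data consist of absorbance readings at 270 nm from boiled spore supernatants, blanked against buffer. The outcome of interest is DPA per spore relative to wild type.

Matching boiled absorbances will not count as evidence of normal DPA, because spores nearly devoid of it can shed other absorbing material without boiling. Whether this species does so is unknown. Every preparation will therefore be split equally, with half boiled and half kept at 37°C for one hour. We will report both supernatant absorbances and their difference. Conclusions will rest on terbium fluorescence (excitation 270 nm, emission 545 nm), calibrated with standards and verified by spike recovery. DPA per spore will equal (boiled − unboiled concentration) × extract volume / spore count.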